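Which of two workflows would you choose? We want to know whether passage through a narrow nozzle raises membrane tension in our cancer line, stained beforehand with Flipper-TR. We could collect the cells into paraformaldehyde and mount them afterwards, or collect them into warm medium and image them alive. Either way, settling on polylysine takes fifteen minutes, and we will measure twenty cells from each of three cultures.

You are choosing between a harsh step taken at once and a gentle one that involves waiting. People usually distrust the harsh step, yet an assay may depend on something much hardier than life. In ethanol-preserved milk, enough bacterial DNA can survive a digestion aimed at host DNA to permit sensitive sequencing, for unknown reasons. Skipping the digestion out of caution leaves rare bacteria swamped.

Your cautious option has a cost too. Compressed cells can return to baseline within ten minutes, so live cells may relax while settling, and you could wrongly declare that the nozzle does nothing.

Collect into fixative. Cells stained alive and fixed while still stretched can keep their higher Flipper-TR lifetime. Use a final 4% paraformaldehyde for 15 minutes at room temperature, rinse twice, and keep the interval before imaging constant, including for cells that bypass the nozzle. As support comes from just one line, also fix an isotonic sample and one still swollen in half-strength PBS. The swollen cells should read higher, and until they do, treat an unchanged nozzle sample as uninterpretable.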